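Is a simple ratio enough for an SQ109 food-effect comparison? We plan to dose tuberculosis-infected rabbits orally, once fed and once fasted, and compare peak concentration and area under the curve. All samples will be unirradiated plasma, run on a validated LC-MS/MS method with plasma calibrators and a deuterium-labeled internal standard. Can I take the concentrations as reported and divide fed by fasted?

Anyone who saw "SQ109" and "infected rabbits" and hurried to apply a tissue correction would inflate your concentrations for no reason. Your simple ratio is fine.

The correction belongs to laser-capture microdissection of gamma-irradiated frozen lung. There, SQ109 comes in around ten times lower than homogenates for cellular lesions and around two and a half times lower for uninvolved lung, even with good calibrators and a labeled standard. Dividing one region by the other leaves a roughly fourfold bias, so each tissue first needs its own factor from homogenates.

You are measuring only plasma, and it isn't irradiated. You have no section to extract, no time under a dissecting laser and no second tissue with a different shortfall. Your calibrators go through the same preparation as your samples, and the labeled standard handles ordinary variation in recovery and ionization.

Stay within your method's validated storage conditions and accept runs on the normal criteria. Then use the concentrations as reported, calculate fed-to-fasted ratios for each rabbit, and give their geometric mean with a confidence interval.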